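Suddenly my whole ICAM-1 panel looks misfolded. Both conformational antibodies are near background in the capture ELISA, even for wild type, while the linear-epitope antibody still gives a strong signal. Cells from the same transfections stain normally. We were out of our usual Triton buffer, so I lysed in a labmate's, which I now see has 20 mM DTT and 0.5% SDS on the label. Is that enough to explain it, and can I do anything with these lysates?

Yes, that is enough. ICAM-1's Ig domains depend on disulfides, and 20 mM DTT with 0.5% SDS will reduce and unfold them while sparing linear epitopes. Wild type failing too, with normal cell staining, points squarely at the buffer.

The lysates are still good for Western blots of expression, or Endo H and PNGase F digests to check maturation. I wouldn't try refolding them for the ELISA, because recovery would be partial and could differ between mutants.

For the repeat:

1. Use spare unfixed cells or frozen pellets if you have them. Otherwise, retransfect and harvest at your usual time.
2. Lyse for 30 minutes on ice in your usual buffer, or 1% Triton X-100, 150 mM NaCl and 50 mM Tris at pH 7.4 with protease inhibitors. Clear at about 15,000 g for 10 minutes at 4°C.
3. Test fresh wild type beside the old wild type lysate and a mock before running the whole panel. Both conformational signals should return in the fresh sample. If they don't, check the coating and detection reagents with an older lysate that worked.

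If you blot the old lysates, measure protein with an assay compatible with both detergent and reducing agent, or just load equal cell equivalents, since that much DTT ruins a standard BCA.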